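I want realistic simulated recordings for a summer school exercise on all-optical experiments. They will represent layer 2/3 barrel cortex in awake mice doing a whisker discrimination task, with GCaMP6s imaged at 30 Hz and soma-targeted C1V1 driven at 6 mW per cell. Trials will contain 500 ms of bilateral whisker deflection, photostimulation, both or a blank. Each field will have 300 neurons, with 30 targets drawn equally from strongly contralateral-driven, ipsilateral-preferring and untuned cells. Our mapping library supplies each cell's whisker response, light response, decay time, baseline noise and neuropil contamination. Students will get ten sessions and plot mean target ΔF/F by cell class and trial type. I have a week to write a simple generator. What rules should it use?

The obvious rule is to add each cell's whisker and light responses, convolve with its decay, and add neuropil and noise. My library anchors that for either stimulus alone, but says nothing direct about combined trials. A flat whisker response could mean that a cell receives no input, or that it is inhibited while already nearly silent. Calcium imaging barely distinguishes these until something makes the cell fire.

Photostimulation does exactly that. Whisker deflection recruits strong, broad inhibition in layer 2/3, and I doubt C1V1 at 6 mW would override it. Untuned targets, and probably ipsilateral-preferring ones, could therefore respond less to both stimuli than to light alone, while strongly contralateral cells have excitation to offset the loss. Simple addition risks getting the direction wrong for up to two thirds of my targets, in the very plot students will make. I am fairly confident of some suppression, much less of its size.

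GCaMP6s saturation would also make responses fall short of the sum, but it cannot stand in for inhibition. It mostly compresses the largest signals and never takes a combined response below light alone. Neuropil could partly conceal the drop, but I already have values for it. Off-target activation and detailed recurrent wiring matter little for target averages and would consume my week.

I will generate Poisson spikes from baseline plus whisker and light drives, scaled so that the finished single-stimulus traces match the library. On combined trials only, I will multiply the light drive by about 0.5 for untuned cells, 0.6 for ipsilateral-preferring cells and 0.9 for contralateral-driven cells, with scatter across cells and sessions. Spikes then pass through each cell's calcium kernel at 30 Hz before neuropil and noise are added. The handout will label those multipliers as adjustable assumptions about sensory-evoked inhibition.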